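Questionnaires on the extra-hand illusion are meant to measure what people feel when a rubber hand and their visible real hand are brushed together. A wrong-sided rubber hand weakens ownership while leaving the doubled touch strong, so a score averaging both items can miss the change.

Imaging meets a related difficulty. In fruit fly follicle cells, myosin phosphatase periodically gathers at a contracting patch. Because the surroundings lose what the patch gains, the mean over the basal surface looks flat. Each measurement merges components that behave differently, and so conceals the one that responds.

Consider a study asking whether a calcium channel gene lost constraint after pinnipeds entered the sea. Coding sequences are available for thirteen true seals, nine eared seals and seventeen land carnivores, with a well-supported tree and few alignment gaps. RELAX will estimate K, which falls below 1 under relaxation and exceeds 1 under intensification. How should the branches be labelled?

Choosing a test set amounts to choosing which items to average or which region to outline. If all pinnipeds share one K, an unchanged family dilutes a relaxed one, as touch dilutes ownership, and an intensified family counteracts it, as the dimming surroundings counteract the patch. Real relaxation may then be dismissed.

Unlike redistributed protein, these changes need not balance. One family can make the pooled K significantly greater than 1 while the other is significantly relaxed. Therefore prepare three labellings in advance: all pinnipeds, true seals and eared seals. Include internal branches, specify the land carnivores as reference throughout, and leave the untested family unlabelled. Correct for multiple tests and compare the estimates. Use the pooled result if directions agree, and otherwise report the families individually.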